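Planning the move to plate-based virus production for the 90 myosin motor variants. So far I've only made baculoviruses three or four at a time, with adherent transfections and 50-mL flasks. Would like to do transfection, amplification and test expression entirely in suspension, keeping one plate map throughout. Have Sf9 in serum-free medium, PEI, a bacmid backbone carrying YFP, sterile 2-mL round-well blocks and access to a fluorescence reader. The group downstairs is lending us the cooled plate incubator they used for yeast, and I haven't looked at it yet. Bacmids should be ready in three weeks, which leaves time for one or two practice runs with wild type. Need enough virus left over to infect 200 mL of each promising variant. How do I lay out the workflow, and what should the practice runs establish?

I'd use three successive blocks for transfection, amplification and expression, but look at that incubator first. Round-well, U-bottom 96-well blocks need about 1,200 rpm on a 3-mm orbit for all three steps. Infected Sf9 swell and sink faster, so a speed that suited yeast, or even healthy Sf9, can let them settle and make titers and yields erratic. Other orbits need their own speed test. The incubator must also hold 27 °C while shaking. Clean it thoroughly, arrange humidification and use breathable seals.

Map 90 variants, three wild types and three scattered uninfected wells. Transfect 0.5 mL at 1 million cells/mL, starting with 0.5 to 1 µg bacmid per well, complexed with PEI in PBS for 15 to 20 minutes. After about four days, or five if YFP is slow to spread and volumes are holding, spin and save the supernatant as P1. Add 5 to 10 µL to fresh cells in duplicate blocks, harvest after three to four days, and pool as P2. Test expression at 1:100 for 72 hours. YFP only reports infection, so rank variants by small-scale purification of soluble myosin, coexpressing any light chains or chaperones your motor needs.

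The first practice run should establish daily doubling, viability above 95%, evaporation below about 10%, dry seals and sterility in medium-only wells. In the same block, compare both DNA amounts at PEI:DNA mass ratios of 2:1, 3:1 and 4:1 against your adherent method. Start now, since both runs will barely fit.

The second should carry the best P1 through amplification and expression, alternating infected and uninfected wells to reveal cross-contamination and variability. The exact speed may differ on your setup, so once cells have swollen, look for sediment immediately after stopping the shaker and count the upper liquid before and after resuspending. A higher count afterward means you need faster shaking. Also test P2 in flasks at 1:100, 1:300, 1:1,000 and 1:3,000, looking for growth arrest within a day or so and your usual myosin yield. Duplicate blocks provide about 0.8 mL, enough for 200 mL if 1:300 works. Otherwise, amplify just the hits in 10 to 25 mL. Store stocks dark at 4 °C with 2% FBS, and always spin before peeling seals.

If suspension transfection is patchy, do that step in adherent 96-well plates with the same map. If growth is poor or the shaker can't keep infected cells suspended, use four 24-deep-well blocks on your flask shaker.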